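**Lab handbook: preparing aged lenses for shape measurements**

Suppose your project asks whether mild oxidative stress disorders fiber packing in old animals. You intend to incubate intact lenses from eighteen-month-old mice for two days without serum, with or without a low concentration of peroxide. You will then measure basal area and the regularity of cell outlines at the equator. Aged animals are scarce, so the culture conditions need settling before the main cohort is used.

1. Set aside a few lenses for a peroxide-free FGF2 pilot. Lenses from month-old mice lose their hexagonal fiber bases and grow extra protrusions within a serum-free day, and such changes could be mistaken for oxidative damage. They do well with 1 ng/mL FGF2, but the dose for older lenses and longer cultures is unsettled.
2. Fix some of the aged lenses at dissection. An age-matched reference prevents you from blaming culture for changes caused by aging.
3. Divide the rest among 0, 1 and 5 ng/mL FGF2 in M199 with 0.1% BSA for the full two days. Explant doses near 100 ng/mL are a poor starting point, because much less already crowds the tips in young lenses and would bias basal area.
4. Stain everything with phalloidin and score it blind. Examine both the fibers anchored at the fulcrum and those just detached, since FGF2 can remove normal lamellipodia along with unwanted spikes.
5. Run the main cohort at the lowest dose that best reproduces the fresh pattern, even if that is zero.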